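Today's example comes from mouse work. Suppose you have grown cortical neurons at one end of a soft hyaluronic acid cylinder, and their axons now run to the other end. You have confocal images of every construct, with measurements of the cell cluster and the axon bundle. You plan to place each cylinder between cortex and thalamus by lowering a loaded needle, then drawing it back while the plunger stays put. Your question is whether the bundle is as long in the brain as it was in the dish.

Now, what is happening at the tip on the way down? You are pushing an open tube into soft tissue, and brain can enter a bore as small as 420 micrometres. Your construct gets squeezed between that tissue and the plunger before your gentle release has even begun. Loading it flush with the tip just makes it carry the load.

So we shut the opening with a breakaway sheath. Find thin tubing that barely slips over the needle. For a needle 534 micrometres across, use polyurethane of 559 inside and 686 outside. Leave enough above the skull to grab, with bare shaft above that. Close one end in an electric bag sealer, trim the seal to half a millimetre, and cut through it three times, parallel to the tubing. Those slits let air out and give the tear somewhere to start. Practise in a gel phantom, adjusting until the seal survives descent but yields to a gentle tug.

In surgery, load the construct deep end toward the tip and slip on a sterile sheath. Open the dura, go to full depth and lock the needle. Now remember this order. First, pull the sheath up with forceps so that the tip bursts through. Only then, with a separate arm holding the plunger still, withdraw needle and sheath.

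Did it work? Euthanise a few mice immediately, before degeneration can confuse matters. Thin sections can rip the core out, so take slabs about two millimetres thick containing the whole track. Allow about a week per antibody step, clear them and image by confocal microscopy. Against your earlier pictures, look for separate cell body and axon zones and axons spanning the lumen. A handsome shell tells you little.

You need that check because the support is limited, qualitative and from rats. Also, this sheath enlarges the track's cross-section by about two thirds, which matters in a mouse, and axons that arrive intact may still be lost later.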